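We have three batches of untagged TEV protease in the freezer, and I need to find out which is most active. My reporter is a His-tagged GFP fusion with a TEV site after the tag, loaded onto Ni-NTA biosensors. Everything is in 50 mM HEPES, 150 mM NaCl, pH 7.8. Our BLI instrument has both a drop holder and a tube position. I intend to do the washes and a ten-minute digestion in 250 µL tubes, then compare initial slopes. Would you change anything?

Go ahead in tubes as you planned. The vessel becomes important when a His-tagged substrate has to stay on Ni-NTA at around pH 5.5. Acid then weakens the attachment, intact protein washes away in a tube, and the final wash and digestion are better done in 4 µL drops, where net loss essentially stops. Your buffer is at pH 7.8 and contains no chelator, so the tag should hold well. Tubes also suit a ten-minute reading, during which a drop would suffer from evaporation.

Record a baseline, load each sensor to the same level, and wash until the trace is steady. Move into protease diluted in the same HEPES buffer, making sure that any additives carried over from the enzyme stocks are matched in the wash. Fit the early linear decline and calculate −Δsignal/Δtime, subtracting the rate from an ordinary buffer-only run. Check with a dilution or two that rate is proportional to enzyme concentration, then rank the batches at equal concentration. Some signal will remain at the end because the tagged fragment stays bound.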